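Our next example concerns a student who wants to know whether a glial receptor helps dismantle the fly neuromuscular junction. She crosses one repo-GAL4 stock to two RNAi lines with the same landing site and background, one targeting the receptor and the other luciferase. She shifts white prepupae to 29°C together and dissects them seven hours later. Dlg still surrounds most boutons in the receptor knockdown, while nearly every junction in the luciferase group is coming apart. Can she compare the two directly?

She can, but let us recall when such a comparison goes wrong. Some repo-GAL4 stocks arrest half or more of these junctions with no effector at all. If your experimental animals carry the driver and your controls lack it, you credit that arrest to your manipulation.

Now look at her luciferase animals. They inherited the same driver from the same stock, spent the same hours at the same temperature, and dismantled their junctions on schedule. Had her driver been blocking the process, we would have seen it in that group. The problem is absent here, and she has no reason to add another cross or replace the stock.

So she does the ordinary analysis. She takes the fraction of junctions arrested in the knockdown and subtracts the fraction arrested in the luciferase group. For her confidence interval, she resamples whole animals, since junctions from one pupa are not independent. With the usual checks on developmental stage and hairpin specificity, she can conclude that reducing this receptor in glia impairs postsynaptic dismantling.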